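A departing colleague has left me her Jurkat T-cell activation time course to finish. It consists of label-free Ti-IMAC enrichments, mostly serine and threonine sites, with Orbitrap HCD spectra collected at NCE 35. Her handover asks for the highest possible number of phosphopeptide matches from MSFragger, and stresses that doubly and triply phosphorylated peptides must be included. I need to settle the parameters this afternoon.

Do the multisite peptides need variable phosphate? They don't, because these collisions remove most phosphates, and one summed mass can explain the precursor. Mixing variable phosphate with offsets would be reasonable at NCE 25, but here I'd expect it to forfeit about one match in eight.

So variable phosphate goes, and labile mode gets STY offsets of 0, 79.96633, 159.93266 and 239.89899, plus delta mass localization and the −18.01056 fragment remainder. PTMProphet's lability mode can place sites afterwards. That estimate is thinly supported, so I'll try both setups on one time point.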